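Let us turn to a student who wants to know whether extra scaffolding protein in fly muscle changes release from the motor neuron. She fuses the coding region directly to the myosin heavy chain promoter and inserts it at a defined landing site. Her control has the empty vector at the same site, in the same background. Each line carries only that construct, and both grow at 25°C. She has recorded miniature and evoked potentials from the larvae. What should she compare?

You may remember that muscle expression experiments can have a shifted baseline. That happens with Gal4, because a muscle driver alone can reduce quantal size and increase quantal content, particularly near 30°C. A comparison with driverless animals then blames the transgene for what the driver did. Such heat can also weaken compensation when receptors are impaired.

Now look at how her protein is made. The promoter runs the gene directly, so there is no Gal4 in either line, and her incubator is at an ordinary temperature. The empty-vector larvae are the right reference, and she can go ahead.

For every junction, she divides the mean evoked potential by the mean miniature potential to obtain quantal content. She then compares the two lines. If miniatures shrink while quantal content rises enough to preserve the evoked response, the synapse has compensated. If miniatures hold steady while quantal content changes, she has evidence of altered release. She needs no additional cross or cooler repeat to read the data this way.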